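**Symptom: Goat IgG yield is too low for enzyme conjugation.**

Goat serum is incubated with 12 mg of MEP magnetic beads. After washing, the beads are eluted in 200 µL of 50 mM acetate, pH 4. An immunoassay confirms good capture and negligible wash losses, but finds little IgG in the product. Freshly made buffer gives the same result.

These beads are at 60 mg/mL, a dense slurry in which dilute acetate can leave most antibody bound, even below pH 4. Resuspend them in 600 µL of 0.5 M total acetate, pH 4, giving 20 mg/mL, and mix for ten minutes. Stronger buffer matters most, and the larger volume helps further. Release may reach roughly three quarters, with more albumin carried along. That estimate comes from rabbit antibody and experience elsewhere varies, so compare acetate strengths on goat aliquots by immunoassay and SDS-PAGE, then use the weakest adequate one.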